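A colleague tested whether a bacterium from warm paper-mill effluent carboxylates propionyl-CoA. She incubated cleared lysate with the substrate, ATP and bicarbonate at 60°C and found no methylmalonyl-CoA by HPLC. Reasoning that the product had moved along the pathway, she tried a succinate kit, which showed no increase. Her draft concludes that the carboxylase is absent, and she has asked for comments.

Both negative results could have one cause. In hot lysate, methylmalonyl-CoA can lose its CoA by hydrolysis before it builds up or reaches the mutase. The carbon then sits in free methylmalonate, which neither test measures. That acid must be sought before the conclusion can stand.

She should rerun the 60°C reaction with 40 mM NaH¹³CO₃ and withdraw samples at 0, 5 and 10 minutes, alongside mixtures missing either ATP or propionyl-CoA. The workup must avoid hot acid, which can destroy malonates. After drying under nitrogen, she should silylate with MTBSTFA and anhydrous acetonitrile (1:1, 70°C, 30 minutes) and analyze by GC-MS.

Authentic standards will distinguish methylmalonate from succinate by retention time. Within the methylmalonate peak, incorporated label is the area at m/z 290 minus roughly 0.24 times that at 289, with the exact factor taken from the unlabeled standard. A rise that needs both ATP and substrate would overturn her conclusion.

Experience with this assay is narrow, so she should also add authentic methylmalonyl-CoA to her hot lysate and check that it yields the free acid.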